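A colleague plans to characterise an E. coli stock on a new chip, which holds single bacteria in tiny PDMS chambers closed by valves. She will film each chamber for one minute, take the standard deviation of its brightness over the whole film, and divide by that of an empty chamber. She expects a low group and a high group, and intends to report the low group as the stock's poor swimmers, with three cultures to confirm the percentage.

The plan needs a look at individual cells over time. In SU8 hydrodynamic traps, E. coli MG1655 and Salmonella LT2 switch between strong and weak motion, so a good swimmer caught in a lull scores as a poor one. Her chambers may behave differently, which is a reason to check. Three cultures cannot provide that check, since each would carry the same error.

I recommend these changes.

1. Film by phase contrast at 50 frames per second for 3–5 minutes, and extract each chamber's mean intensity, leaving out loading and release.

2. Record dead cells, and her own strain stopped with 20 μM CCCP, under identical conditions. In the SU8 traps such controls overlap the low peak, so she should not begin by discarding cells with a nonmotile cutoff.

3. Move a 5-second window along each trace, computing M(t) as the window's standard deviation divided by that of an empty chamber.

4. Plot M(t) for the low group. This is the decisive step, because many cells reaching the high level would mean that her percentage is inflated. Should they stay low in longer films too, she can keep her original scores and compare those cells with the controls.

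5. If cells switch, try the following classification, though it is not established as more accurate. Pool the windowed values with equal weight per cell, fit two Gaussians, and put a threshold where the weighted densities cross. Find q, each cell's fraction of windows below it. Start with q above 0.9 for persistently slow, below 0.1 for persistently fast, and switching in between.

6. Vary the window, cutoffs and film length. A slow fraction that keeps shrinking as films lengthen is an upper bound. Get intervals by resampling cultures and cells, since overlapping windows are dependent.

She should hold back the label "poor swimmers" until she has seen the traces, then give time spent slow and cells that stay slow as separate results, with the film length.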